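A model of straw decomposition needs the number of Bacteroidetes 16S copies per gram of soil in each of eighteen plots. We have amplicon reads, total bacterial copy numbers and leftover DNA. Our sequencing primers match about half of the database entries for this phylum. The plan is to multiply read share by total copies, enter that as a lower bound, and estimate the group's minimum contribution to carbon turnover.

Whether that is a lower bound depends on how reads arise. Group i starts with share pᵢ of the gene copies and is amplified aᵢ-fold. The sequencer samples the pooled product, so its read share is

rᵢ = pᵢaᵢ / Σ(pⱼaⱼ).

The denominator is the community's average amplification, ā, giving rᵢ/pᵢ = aᵢ/ā.

Reads therefore understate a group only when it amplifies worse than that average. Database coverage supplies neither term. Local lineages may match well, annealing may tolerate mismatches, or competitors may fare worse. The supposed lower bound could be an overestimate, and the turnover figure would inherit it.

Estimate pᵢ separately by qPCR on the same extracts, dividing Bacteroidetes copies by total bacterial copies. Then calculate rᵢ/pᵢ. Beyond replicate variation, values above one indicate excess and values below one indicate deficit. Compare these with both weighted primer scores and plain mismatch counts, which limited evidence suggests may track reads better.

Give the model the qPCR estimate with its uncertainty. Because qPCR also uses primers, check consequential disagreements by shotgun sequencing.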